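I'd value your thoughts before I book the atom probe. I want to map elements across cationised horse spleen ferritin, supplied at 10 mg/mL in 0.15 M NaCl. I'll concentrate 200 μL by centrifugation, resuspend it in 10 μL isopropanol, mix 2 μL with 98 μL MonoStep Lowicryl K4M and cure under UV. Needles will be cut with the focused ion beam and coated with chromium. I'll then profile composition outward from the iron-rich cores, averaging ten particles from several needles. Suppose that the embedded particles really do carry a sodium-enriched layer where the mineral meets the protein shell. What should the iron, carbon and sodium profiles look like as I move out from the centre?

I start from the dimensions: ferritin has a mineral core up to about 8 nm across, inside a protein shell about 2 nm thick. Iron should mark the core clearly, while carbon comes from both protein and resin.

My first concern is that sodium is mobile and could move during milling or under the applied field. To erase the layer, most of it would have to shift by several nanometres. In cured resin at cryogenic analysis temperatures, with sodium associated with a charged mineral surface, I expect some smearing but not wholesale loss, provided the final milling is gentle. Residual saline could raise the background, but that would not readily hide a peak tied to each core. Since the layer is assumed to be present after embedding, earlier solvent losses don't affect the prediction.

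I also wonder about resolution. Mineral and polymer evaporate at different fields, which distorts ion trajectories and mixes their apparent compositions at the boundary. I would roughly estimate 1 to 2 nm of blurring, enough to broaden and lower a thin peak, but smaller than the core radius. Averaging unequal cores about their centres would add more, so I would align the ten profiles on an iron isoconcentration surface. Flattening the peak altogether would take blurring comparable to the particle radius, or very weak enrichment.

Moving outward, I therefore expect iron to be high in the centre and fall towards background at a radius of roughly 3 to 4 nm, or less for partly filled cores. Carbon should do the reverse, starting low, though probably not at zero, and rising to a plateau through the protein and resin. Sodium should be low in the core, peak near the crossover of iron and carbon, and decline through the shell towards the resin background. I would book the session, expecting the layer to appear broader and less concentrated than it really is.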